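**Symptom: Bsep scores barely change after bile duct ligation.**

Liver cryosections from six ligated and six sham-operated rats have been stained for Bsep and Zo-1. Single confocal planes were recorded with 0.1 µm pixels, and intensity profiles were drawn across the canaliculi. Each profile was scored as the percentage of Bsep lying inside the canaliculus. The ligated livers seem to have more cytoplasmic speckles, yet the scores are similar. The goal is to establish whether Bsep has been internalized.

**Likely cause:** The score depends on the canalicular center, where a thin plane may catch either microvilli or empty lumen. That variation can bury real retrieval. This explanation has not been tested directly, but center/cytoplasm ratios also separate groups less well than junction ratios.

**Fix:** Rescore the images at the junctions and exclude the center.

1. Take perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched segments.
2. Accept those with flat Zo-1 tails, peaks 0.8–2.5 µm apart and within 15% in height, and a valley under 20% of the smaller peak.
3. Retain the best 20–30 per image, weighting symmetry and valley depth equally.
4. On both sides, sum Bsep in 0.5 µm centered on the peak (M), the adjoining outer 0.5 µm (N), and 1 µm of deeper cytoplasm (F).
5. Compute M/(N + F), which decreases with internalization.

**Verify:** Sham animals should agree, and a known retrieval control should score lower. Expect individual profiles to overlap. Use rats as replicates, and report whole-profile variance as a cross-check.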